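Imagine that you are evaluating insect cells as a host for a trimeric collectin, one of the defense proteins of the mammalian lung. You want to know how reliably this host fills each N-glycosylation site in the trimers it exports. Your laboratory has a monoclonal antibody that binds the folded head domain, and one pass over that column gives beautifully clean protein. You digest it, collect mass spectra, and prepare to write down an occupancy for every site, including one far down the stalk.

Before you write anything, ask which molecules reached the instrument. The antibody admitted those with the right head shape. If molecules lacking a glycan also tend to fold imperfectly, they may have run straight through. That explanation is unproven, but a selected population can differ anywhere, so the stalk has no special protection. Occupancy can be inflated by around 20 percentage points or more, and repeating the preparation repeats the inflation.

Begin by naming your population. Had you wanted to characterize the column eluate for later use, you would already have your answer. You are judging the host, however, so you need all its secreted trimers.

Here is the step that matters most. Put a histidine tag on the protein, so that you can collect it without asking it to fit an antibody. Grow at least two independent cultures and divide each harvest. Send one part to the antibody and the other, after exchange into a suitable buffer, to nickel resin. Nickel also collects monomers and dimers, so follow it with size exclusion and keep the trimer peak. Run a native gel, bearing in mind that a trimer of the right size may still be misfolded.

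Now treat both preparations alike. At every site, occupancy is G/(G + U), where G and U are the glycosylated and unglycosylated peptide signals. Ask whether the routes differ by more than the cultures do. Keep the sites separate, since those that agree will dilute those that do not. Report the nickel and size exclusion value for the host, with the route stated beside every figure.

You can also examine trimers that escaped the antibody. If it caught a fraction f, overall occupancy should equal f times bound occupancy plus (1 − f) times unbound occupancy.

The evidence behind this warning is slim and concerns a different protein. An antibody obstructed by a glycan could even push the result downward. Your divided harvest tells you what happens here.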